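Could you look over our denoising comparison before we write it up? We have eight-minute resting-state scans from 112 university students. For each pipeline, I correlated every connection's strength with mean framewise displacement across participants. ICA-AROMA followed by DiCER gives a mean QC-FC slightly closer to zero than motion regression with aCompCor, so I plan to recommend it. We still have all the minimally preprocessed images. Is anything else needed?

Your number arose from randomly initialized ICA decompositions. That randomness survives cohort averaging, and DiCER amplifies it, so reruns can differ by around 0.1 in mean QC-FC and even change sign.

Keeping inputs and settings constant, run ICA-AROMA about ten times per student with different recorded seeds, confirming that the decompositions differ. Redo every later step each time, including tissue regression and DiCER. Calculate QC-FC separately for each repetition, then report the mean and range. If aCompCor falls within that range, write that the ranking depends on the run.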